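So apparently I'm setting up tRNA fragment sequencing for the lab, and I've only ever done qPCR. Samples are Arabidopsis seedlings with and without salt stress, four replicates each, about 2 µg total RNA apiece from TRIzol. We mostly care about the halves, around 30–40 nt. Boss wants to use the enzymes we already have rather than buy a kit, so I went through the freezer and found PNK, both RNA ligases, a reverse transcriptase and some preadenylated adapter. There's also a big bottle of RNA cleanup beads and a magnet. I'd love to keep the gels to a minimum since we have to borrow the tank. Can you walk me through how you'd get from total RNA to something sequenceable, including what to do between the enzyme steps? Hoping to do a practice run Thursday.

I'd use beads between enzymes and one final gel. Check that your ligase 2 is truncated, and that you have a 5′ RNA adapter, RT primer and indexed PCR primers.

Fragments this short mostly stay unbound even at 40% isopropanol, so aim for about 55% with 7.5% PEG. Per 20 µL sample, add 94 µL beads (assuming 20% PEG stock) and 136 µL isopropanol. Wash twice with 85% ethanol and elute in water.

1. Deacylate 500 ng RNA in 20 mM Tris, pH 9 (37°C, 40 minutes). Clean up.
2. Repair ends with PNK at 37°C, 30 minutes without ATP, then 30 with 1 mM. Clean up.
3. Ligate 10 pmol preadenylated adapter using truncated ligase 2 and 15% PEG without ATP (25°C, 2 hours). Clean up.
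4. Anneal the RT primer to reduce adapter dimers.
5. Ligate the 5′ adapter with ligase 1 and ATP (25°C, 1 hour).
6. Reverse transcribe directly, then amplify for 12–15 cycles.
7. Pool, run 6% native PAGE, and cut 30–40 bp above the dimer (about 150–160 bp with TruSeq small RNA adapters). Elute and quantify.

On Thursday, use spare RNA, a water blank and ideally a synthetic 30-nt RNA. Measure that before and after cleanup, since the shortest halves bind worst and this DNA recipe may need adjusting for RNA. Methylations block reverse transcription, so some halves will be undercounted. Confirm key hits by northern blot.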